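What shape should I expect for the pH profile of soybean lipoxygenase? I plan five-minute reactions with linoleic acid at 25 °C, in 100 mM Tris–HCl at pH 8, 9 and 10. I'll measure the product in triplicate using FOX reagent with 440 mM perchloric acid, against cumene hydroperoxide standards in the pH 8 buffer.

Best answer: The variable you are testing travels with each sample into the detection reaction, but your standards represent only one value of it. If it changes the signal per molecule, that change gets counted as a change in amount.

The FOX assay behaves this way despite its large acid excess, for unknown reasons. The same cumene hydroperoxide concentration gives about twice the signal in Tris at pH 10 as at pH 8. Expect your profile to tilt towards the alkaline end, perhaps enough to move the optimum.

You need a calibration for each pH before the shape means anything. Prepare standards and a blank in all three buffers, using the reaction batches at 100 mM. Mix 30 µL with 150 µL of reagent and read at 570 nm after 15 minutes. Subtract each sample's no-enzyme control, divide by the matching slope, and only then compare rates.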